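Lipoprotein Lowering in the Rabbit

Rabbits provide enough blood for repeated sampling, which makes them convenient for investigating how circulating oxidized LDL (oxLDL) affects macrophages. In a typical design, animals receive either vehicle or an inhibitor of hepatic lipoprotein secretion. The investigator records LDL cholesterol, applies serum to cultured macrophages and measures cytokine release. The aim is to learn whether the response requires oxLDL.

The design tests that question only if oxLDL falls per volume of plasma. Cholesterol cannot establish this, because the animal continues to oxidize its remaining LDL. With all terms relative to vehicle:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

In wild-type mice, the secretion blocker 4APP can remove about half the LDL while oxidation of the rest nearly doubles. Exposure stays about where it began, and an unchanged response may be mistaken for proof that oxLDL is unimportant. The evidence is narrow and partly indirect, and the mechanism is unsettled. Rabbits therefore require a pilot, as do prolonged dosing, hyperlipidemia and drugs that speed LDL clearance.

1. Stabilize analytical samples at once with EDTA and antioxidants. Measure cholesterol to verify that the inhibitor acted.
2. Assay equal plasma volumes for oxidized phospholipids, using the antibody E06, and for apolipoprotein B (apoB). Run native and oxidized LDL standards alongside.
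3. Accept depletion only when oxLDL per mL falls past a cutoff based on assay precision and the spread among vehicle animals. This is the deciding measurement. Tabulate E06/apoB separately, as it can climb while the total holds steady.
4. Isolate LDL by gel filtration and measure lipid hydroperoxides or 8-isoprostane at equal protein concentrations. Enter the result in the equation and check that it agrees with the immunoassay.
5. If the total has not declined, restrain oxidation as well. In mice, deleting the oxidase Nox2 serves this purpose, although some oxLDL remains. Any rabbit equivalent needs validation and may have independent effects, so compare inhibitor with vehicle both with and without it.
6. Once depletion changes the response, supplement the serum with oxidized or native LDL at identical apoB concentrations. Only the oxidized preparation should restore activity. Test every native batch, since preparation and storage introduce variable oxidation.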